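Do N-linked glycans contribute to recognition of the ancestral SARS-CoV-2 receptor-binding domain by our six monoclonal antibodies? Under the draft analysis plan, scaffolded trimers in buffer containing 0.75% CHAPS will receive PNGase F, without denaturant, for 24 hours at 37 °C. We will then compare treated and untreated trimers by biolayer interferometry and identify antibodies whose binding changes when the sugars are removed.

The digestion temperature must be settled first. At least one scaffolded ancestral trimer has a melting midpoint around 37 °C in this much CHAPS, although about 49 °C has been reported for it. Digesting there risks mistaking a heat-damaged epitope for a glycan-dependent one. A mock digest could expose that damage, but would not give us intact antigen to compare.

1. Divide one batch between the final digestion buffer and the same buffer without CHAPS. Record tryptophan fluorescence from 20 to 95 °C for both in one run. CHAPS has not been shown to cause the low value, and different laboratories see different responses to detergents.
2. Mark where the digestion-buffer curve first leaves its folded baseline. Stay below this point whichever sample melts first. If CHAPS lowers the curve, using less is an option, provided the trimer remains soluble.
3. Pilot the digest at 25 °C if the curve permits. This is a starting guess for unassembled trimers, and 30 °C cannot be presumed a safe compromise.
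4. Prepare an enzyme-treated sample, an enzyme-free mock held alongside it, and a reference kept at −70 °C.
5. Confirm glycan removal by gel shift or mass spectrometry. If it is incomplete, add enzyme or time instead of heat, extending the mock equally.
6. Measure ACE2 binding at the start, middle and end. If the mock falls behind the reference, repeat colder. If only the digest falls, check its melting curve, since glycan removal may itself have affected the fold.
7. Measure each antibody against digest and mock in replicate, and calculate the ratio of bound signals at matched antigen loading.

We will score an antibody as sensitive to deglycosylation only when that ratio reproducibly differs from one, removal is confirmed, and both preparations retain receptor binding.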